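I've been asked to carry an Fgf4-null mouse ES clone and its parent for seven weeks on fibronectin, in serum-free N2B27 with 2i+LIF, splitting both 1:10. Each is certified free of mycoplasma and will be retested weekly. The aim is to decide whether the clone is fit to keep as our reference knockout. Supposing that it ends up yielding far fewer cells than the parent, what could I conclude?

Most people would think of mycoplasma, but the weekly tests will cover that.

What I keep returning to is that we would judge a mutant's health in a minimal medium chosen for its parent. That assumes the missing gene makes no difference there. A gene can be dispensable in rich medium, or for a few days, and still matter over weeks in a defined one. A perfectly sound mutant then looks like a damaged one.

Our excuse for sharing the medium is that 2i already blocks MEK, downstream of FGF4. Yet Fgf4-null cells can proliferate severely more slowly in prolonged serum-free 2i+LIF. Nobody knows why, and the evidence comes from one parental background. A poor yield therefore wouldn't show that this clone is defective. We might discard it, spend months on a replacement and meet the same problem.

I'll maintain the mutant from the start in 2i+LIF plus 10% fetal bovine serum, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. To judge the clone, I'll run serum-free sister cultures and plot cumulative doublings for all seven weeks, ideally with an independent knockout too. If both clones do better with serum, that would point to the medium. The working stock will stay in serum, which I'll remove at least one day before any experiment.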